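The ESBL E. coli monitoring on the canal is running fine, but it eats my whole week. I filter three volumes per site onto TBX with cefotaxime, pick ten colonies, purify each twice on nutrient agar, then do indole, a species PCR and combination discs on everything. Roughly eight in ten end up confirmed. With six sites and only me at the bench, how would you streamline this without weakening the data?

I'd cut the work per isolate first, then the number of isolates. Pick five well separated blue-green colonies per site, purify once, and run combination discs from that plate, restreaking only visibly mixed cultures. Purifying on TBX with cefotaxime keeps the selection on and shows up mixtures, but disc inocula should come from non-selective agar, so a single nutrient agar plate is the quicker route.

Drop the routine species PCR. Typical colour on TBX plus a spot indole is adequate for monitoring, provided the agar has enough tryptophan, so TSA is a good swap for nutrient agar. Keep PCR for indole-negative or odd isolates and about one in ten of the rest. Keep the discs, with both cefotaxime and ceftazidime with and without clavulanate, because AmpC producers also grow on your plates. All four fit on one plate.

Before changing, check your records for why the other two in ten fail. If it's mostly the discs, the PCR is adding little. If they're mostly other species, keep an identification step (MALDI-TOF if you have access) and try 44 °C if you currently incubate at 37 °C.

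Fewer picks do cost some precision. At 80% confirmation, thirty isolates give roughly ±14 percentage points per round, against ±10 for sixty. Pooling over several rounds recovers that for trends, provided the rates are stable. Stay at ten where a site behaves differently or you need individual results to stand alone, and pick at random among typical colonies.

Go down to two volumes wherever past counts show they would have given a countable plate, keeping three after rain. You can also freeze isolates in 15 to 20% glycerol at −80 °C and confirm them in monthly batches, which frees up whole days.

To show the data remain comparable, recalculate a few past rounds using only the first five picks and ignoring the PCR. If the conclusions hold, switch and record the date.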